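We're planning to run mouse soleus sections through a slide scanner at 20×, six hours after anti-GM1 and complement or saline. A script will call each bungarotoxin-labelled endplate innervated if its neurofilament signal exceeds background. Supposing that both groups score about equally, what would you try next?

Best answer: Your script equates being detectable with being intact, but labels can persist apart from their proper structures and give false positives. A root reporter that leaks into adjacent cells makes them glow, and only its distribution inside them exposes the mistake.

Here, leftover neurofilament could impersonate a healthy terminal. In diaphragm, this injury can fragment it without removing it. I'd suspect the same in soleus, which would make you miss real damage.

Check pilot sections from both groups with high-magnification confocal stacks. If the staining is broken, fix your criteria and select at least 100 endplates per mouse by bungarotoxin alone. Score them blind as normal, fragmented or absent, and use the percentage with continuous branching as your main result. Bright fragments still count as injured.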